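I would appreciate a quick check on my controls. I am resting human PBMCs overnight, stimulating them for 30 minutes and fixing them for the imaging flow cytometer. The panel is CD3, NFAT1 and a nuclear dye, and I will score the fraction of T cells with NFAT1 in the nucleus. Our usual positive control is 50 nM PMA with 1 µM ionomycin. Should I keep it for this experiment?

The stimulus needed for an early signaling readout depends on the pathway feeding it. For IκBα loss and phospho-p65, PMA alone recruits essentially all T cells, so assuming an ionomycin requirement would mislead you. Your readout, however, is NFAT1, whose nuclear entry depends on calcium and calcineurin. Ionomycin supplies that signal, so keep your usual control.

Run the combination beside matched vehicle for 30 minutes at 37°C and fix promptly. Then gate focused, single CD3-positive cells and score overlap between NFAT1 and the nuclear dye, setting the threshold from vehicle.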